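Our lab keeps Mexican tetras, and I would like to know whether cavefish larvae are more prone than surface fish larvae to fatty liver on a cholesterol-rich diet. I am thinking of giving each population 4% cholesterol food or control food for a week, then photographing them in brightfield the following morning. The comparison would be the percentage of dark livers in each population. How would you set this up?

Photographing the morning after feeding ends treats every clear liver as unaffected, and in zebrafish larvae that is unsafe. Among those fed 4% cholesterol from 6 to 13 days post fertilization, some quarter to a third look clear the next day, yet almost none do after a 48-hour fast. Controls remain clear. If tetras behave similarly, a difference in timing could pass for a difference in susceptibility.

That needs testing in your species. Divide each population and diet into groups imaged 24 and 48 hours after the last meal, with no food in between. Lock the exposure and white balance, score blind, and normalize liver gray value to the muscle beside it. Then stain the same larvae with Oil Red O to learn whether darkness reflects lipid in both populations. This matters especially because cave and surface fish handle starvation differently.

If opacity agrees with staining, use whichever single schedule best separates the diets in both populations. Otherwise, base the comparison on the stain. Run this pilot before committing your main spawnings.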